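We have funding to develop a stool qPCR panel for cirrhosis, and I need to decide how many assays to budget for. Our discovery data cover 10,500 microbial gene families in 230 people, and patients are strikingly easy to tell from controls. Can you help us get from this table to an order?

Secure a repeatable target list before budgeting. In ten training splits, average Gini importance from 20 forests apiece, retain families above the ranked curve's bend, and refit, stopping by round five. Your candidates are each round's unanimous picks. Ranking by SHAP could leave nothing to order despite comparable accuracy, although findings vary elsewhere, so check both metrics' selection counts on identical splits. With separation this strong, later rounds can shed good targets while AUC stays high, so examine early lists too. Cost the assays once candidates hold up in new patients.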